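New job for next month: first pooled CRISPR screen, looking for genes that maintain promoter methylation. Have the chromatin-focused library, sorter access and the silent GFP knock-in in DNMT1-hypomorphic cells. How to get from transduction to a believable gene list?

I'd run three independent transductions at MOI 0.3, keeping 500 to 1,000 cells per guide throughout. First confirm Cas9 activity and pilot UHRF1 and non-targeting guides to set timing and gates.

Select, then sort around days 8 and 14, since methylation needs divisions to dilute but essential knockouts disappear. Collect GFP-positive cells (up to the top 1 to 2%) and matched unsorted samples. Amplify all the sorted DNA, sequence unsorted samples at 500 reads per guide, and compare with MAGeCK.

Shortlist genes below 10% FDR with several guides agreeing across replicates, expecting UHRF1 near the top. Retest with two fresh guides, including in parental cells, then check endogenous genes and rescue your favourites. Bisulfite sequence the promoter before calling any hit a maintenance gene. DNMT1 hypomorphs, at least truncated ones, can lean heavily on histone-based repression, so EZH2, EED or class I HDAC knockouts may turn green without losing methylation.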